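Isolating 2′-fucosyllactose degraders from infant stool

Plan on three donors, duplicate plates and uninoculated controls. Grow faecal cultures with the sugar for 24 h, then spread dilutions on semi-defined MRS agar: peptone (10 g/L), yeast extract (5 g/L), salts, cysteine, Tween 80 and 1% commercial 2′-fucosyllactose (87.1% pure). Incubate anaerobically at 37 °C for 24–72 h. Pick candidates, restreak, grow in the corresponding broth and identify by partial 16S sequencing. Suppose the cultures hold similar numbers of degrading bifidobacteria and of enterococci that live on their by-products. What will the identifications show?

With 2′-fucosyllactose as the only added sugar, one would expect the colonies to be degrading bifidobacteria, since spreading separates the enterococci from the partners that feed them.

That requires the medium to support little growth without cleavage of the sugar. However, a 1% addition at 87.1% purity brings about 1.3 g/L of other material, probably including lactose and other usable sugars. Peptone and yeast extract supply another 15 g/L of nutrients, including some carbohydrate. This is ample for enterococci to form visible colonies within 72 hours. Restreaking and growth in the matching broth provide the same food, and uninoculated controls reveal only contamination. Bifidobacteria may eventually form larger colonies, but size is an unreliable guide.

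To distinguish degraders, compare each isolate's growth with that in sugar-free base and in base containing impurity-level lactose, then confirm loss of 2′-fucosyllactose by HPLC.

The identifications will therefore show both Bifidobacterium and Enterococcus, plausibly in comparable numbers if picking is unbiased, and recovery on this agar will not establish that an isolate degrades the sugar.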